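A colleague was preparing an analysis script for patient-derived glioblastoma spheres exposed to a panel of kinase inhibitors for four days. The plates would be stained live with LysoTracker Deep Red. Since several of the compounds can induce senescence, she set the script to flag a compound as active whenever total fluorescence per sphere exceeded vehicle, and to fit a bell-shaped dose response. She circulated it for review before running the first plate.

Scoring increased LysoTracker staining is customary in senescence work, but applied to whole-sphere totals it would probably discard the active compounds. Deep Red marks the viable outer cells. An arrested sphere may be slightly brighter per pixel, yet it contains less tissue than a growing control and gives a lower total.

The script should flag decreases relative to vehicle and fit a descending sigmoid. It should allow two downward phases when growth inhibition precedes killing, with an EC50 halfway through each. A decline at doses severalfold below those causing visible death is plausible and should be retained.

To distinguish the effects, she should add a caspase-3/7 probe at dosing and also export area and mean intensity. Small, intact spheres that stay bright with little caspase signal suggest arrest. Dim spheres with active caspases suggest killing.

Support for this readout is thin and comes from another tumor type. She should measure ATP in the same wells, look for EC50 agreement within roughly twofold, and take particular care with inhibitors that accumulate in lysosomes.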